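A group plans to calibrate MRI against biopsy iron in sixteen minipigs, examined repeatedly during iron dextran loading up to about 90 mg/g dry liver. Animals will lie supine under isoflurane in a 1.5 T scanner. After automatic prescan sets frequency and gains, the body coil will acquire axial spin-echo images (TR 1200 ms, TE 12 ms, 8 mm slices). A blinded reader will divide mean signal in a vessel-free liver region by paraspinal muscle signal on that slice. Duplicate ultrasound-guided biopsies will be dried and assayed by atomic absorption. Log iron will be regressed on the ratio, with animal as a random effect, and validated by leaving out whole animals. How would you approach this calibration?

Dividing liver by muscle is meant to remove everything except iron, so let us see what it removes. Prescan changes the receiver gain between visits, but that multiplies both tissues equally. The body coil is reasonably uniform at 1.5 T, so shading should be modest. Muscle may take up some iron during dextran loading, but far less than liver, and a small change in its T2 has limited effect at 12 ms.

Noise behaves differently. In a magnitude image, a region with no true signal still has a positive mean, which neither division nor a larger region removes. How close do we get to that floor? That depends on how strongly this stored iron shortens T2, which we cannot work out from the plan. Here we need what has been measured experimentally in minipigs at 1.5 T. Liver does vanish at moderate loads when the echo is roughly twice as long, but at TE 12 ms and TR 1200 ms the ratio stays informative beyond our 90 mg/g. The evidence comes from few animals, so we should glance at the high-iron residuals, where any plateau would appear.

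Could division itself cost us precision? It can with a short TR and unchanging gains, when muscle is dim and there is little to cancel. Our TR is long and prescan resets the gains, so the reference is both usable and necessary.

I would go ahead as planned, fitting log iron to the ratio and validating on omitted animals.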